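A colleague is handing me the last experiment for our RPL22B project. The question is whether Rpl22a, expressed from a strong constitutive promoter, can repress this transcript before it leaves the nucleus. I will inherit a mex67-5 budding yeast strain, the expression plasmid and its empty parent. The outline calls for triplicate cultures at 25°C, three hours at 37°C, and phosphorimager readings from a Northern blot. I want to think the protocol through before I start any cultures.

My main worry is the empty-plasmid lane. Shutting down export depletes spliced RPL22B on its own, so Rpl22a could be working perfectly and appear to do nothing.

First, since labs disagree about this, I'll see what happens in our hands. I'll grow empty-plasmid cells at 25°C and compare spliced RNA before and after the shift, against SCR1. If I could still measure a severalfold reduction, I'll leave RRP6 alone and make the ordinary comparison.

Second, if that band is close to undetectable, I'll make mex67-5 rrp6Δ and run it with the two single mutants. Rrp6 contributes to the loss, and deleting it brings repression back into view, though I can't count on recovering all the RNA. The double mutant has to pass two tests: its control signal must exceed that of mex67-5, and RPL22A must lower that signal. Failing either sends me to a shorter shift or a different assay.

Third, I won't carry the three hours over. That long at 37°C sharply reduces spliced RPL22B even in rrp6Δ alone, and nobody knows why. There is no established best time, so I'll try 15, 30, 60 and 120 minutes with the empty plasmid. I also need the old cytoplasmic message gone. Roughly 2^(−t/h) remains at time t for half-life h, so I'll pick a point where that is small and the spliced band is still strong.

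Fourth, I'll quantify the spliced and unspliced bands individually. Heat changes their ratio, and losing Rrp6 changes it further, so the ratio can't stand in for repression. I'll use 1 − S(RPL22A)/S(empty), with S as normalised spliced signal from matching strain, temperature and time, and set it beside the preshift value.

Last, I'll do in situ hybridisation on the strain I end up using. If the RNA is retained and still repressed, I'll write that Rpl22a can act in the nucleus.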